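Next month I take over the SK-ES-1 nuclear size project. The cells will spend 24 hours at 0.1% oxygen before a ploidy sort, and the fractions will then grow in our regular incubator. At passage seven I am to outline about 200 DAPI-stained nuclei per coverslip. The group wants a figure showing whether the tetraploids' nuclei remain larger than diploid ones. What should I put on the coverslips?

Exposed diploids of this line look normal when sorted, but by passages 6–10 their nuclei are enlarged like the tetraploids'. Why is unknown. Never-hypoxic diploids keep their size. A figure showing only the exposed pair would therefore hide enlargement in both.

I'll collect both ploidies from untreated cells too, and image all four fractions with the parental line after sorting and at passage seven. Untreated passage-seven diploids, once confirmed stable, will be my baseline. If only the exposed diploids outgrow their starting size, they lose their place as a control.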